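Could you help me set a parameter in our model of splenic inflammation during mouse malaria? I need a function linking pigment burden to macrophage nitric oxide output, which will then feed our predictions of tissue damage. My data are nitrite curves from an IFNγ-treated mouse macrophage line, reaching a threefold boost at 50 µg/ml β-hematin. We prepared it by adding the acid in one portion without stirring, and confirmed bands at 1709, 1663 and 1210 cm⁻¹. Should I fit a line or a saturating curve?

Adding the acid in one unstirred portion probably gave you aggregated nanocrystals, and those infrared bands appear at any crystal size. Parasite-sized crystals would be expected to give nearer a twofold boost. Since your pigment term depends on fold change minus one, preparation alone could double it, whichever curve you fit.

First examine the batch. You want uniform 0.8–1.0 µm crystals under SEM and Cu Kα (031) and (131) widths near 0.3°, allowing for the instrument. Widths around 0.8° indicate nanocrystals. If it fails, remake it with stirred dissolution, stirred dropwise propionic acid addition over 20 minutes to about pH 4, and 18 undisturbed hours at 70°C.

Next, run the old batch, a validated batch and natural pigment together at equal heme doses. Normalize 24-hour nitrite to IFNγ alone, and choose your function from the natural pigment curve.

Do not simply halve your coefficient or rescale by surface area. Lipid-bearing pigment can exceed acid-precipitated hemozoin, although that evidence is thin and lacks crystal sizing. Your present parameter could be too high or too low, and its transfer to the spleen needs separate validation.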